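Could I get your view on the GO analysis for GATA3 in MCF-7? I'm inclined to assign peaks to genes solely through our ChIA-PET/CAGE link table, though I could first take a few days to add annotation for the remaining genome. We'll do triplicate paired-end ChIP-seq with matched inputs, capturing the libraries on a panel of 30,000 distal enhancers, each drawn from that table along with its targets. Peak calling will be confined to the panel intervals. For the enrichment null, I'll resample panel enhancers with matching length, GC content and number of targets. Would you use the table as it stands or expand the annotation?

Every interval on the capture panel came from the link table with its targets attached, and peaks will be called only within those intervals. Each peak therefore already has a gene assignment. What would annotation of the remaining genome act on? Off-target reads will exist, but they will generate no peaks. The null also draws only from the panel, so the added regions would enter neither side of the comparison.

Could the replicates agree, the inputs look clean and the GO result still be misleading? The most obvious route is that enhancers with ChIA-PET links and CAGE support favour active, well-connected genes. Against a whole-genome background, almost any subset could look enriched for the processes these cells express. Your resampled enhancers have passed through the same selection, however, so that bias is represented in the null. Matching length and GC content addresses the main sequence-related differences in capture and detection, and matching target number stops highly connected enhancers from winning simply by contributing more genes.

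What about genes with many enhancers, or the amplified regions of MCF-7? A gene with many panel enhancers is also hit more often in the random draws, because you resample enhancers. Matched inputs address the extra coverage from copy number. Neither issue would be helped by annotating sequence outside the panel.

There remains a risk that the table misses or misassigns some targets. Yet annotating other regions would not repair the links for these enhancers, and adding nearest-gene assignments would mix in a different and generally weaker kind of evidence. GATA3 binding at promoters and unlisted enhancers will also go unseen, but that limit is set by the capture. The result will describe the processes associated with GATA3-bound enhancers among these 30,000, and no later annotation can make it genome-wide.

I would use the table as it stands. It covers every peak you can call and every enhancer you can resample, so the extra days would leave the analysis unchanged.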